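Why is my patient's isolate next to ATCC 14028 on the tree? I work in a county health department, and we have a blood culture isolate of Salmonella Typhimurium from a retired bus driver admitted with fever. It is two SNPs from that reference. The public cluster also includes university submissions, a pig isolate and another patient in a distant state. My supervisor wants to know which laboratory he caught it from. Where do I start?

Start by asking every laboratory that touched the specimen which control strains it uses and when they were handled. Manual work with ATCC 14028 alongside his culture makes contamination more plausible, while absence of the strain makes it unlikely.

He may not have caught it from any laboratory. This lineage also circulates in food, animals and water, often with an unchanged core genome, so two SNPs cannot identify the route.

Next, interview him about food, animals, laboratory work, practical classes, household contacts and biological waste transport. Having no laboratory link does not imply contamination. Seek an independently cultured specimen, since resequencing cannot exclude an earlier mix-up.

Compare the full assembly with the reference and its neighbours, discounting stray DNA and sequencing controls. Engineered markers point to a laboratory, and new natural plasmids or prophages favour time outside, but most genomes show neither. Confirm the neighbours' origins with their submitters, and do not connect him to the pig or the other patient by distance alone.

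Keep him as a provisional case with an unresolved source.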